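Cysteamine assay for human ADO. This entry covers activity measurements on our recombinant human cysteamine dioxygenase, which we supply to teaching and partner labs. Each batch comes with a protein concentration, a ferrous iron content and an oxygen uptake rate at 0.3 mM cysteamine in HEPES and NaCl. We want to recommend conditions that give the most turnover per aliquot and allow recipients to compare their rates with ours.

The telling detail is that the buffer contains no glycerol. Mouse ADO works roughly seven times faster at low cysteamine in 55% glycerol, apparently because binding shifts from thiolate alone to thiolate plus amine. The evidence is slim, the mechanism is inferred, and the human enzyme must be tested as follows.

1. Prepare reactions at 0, 40 and 55% glycerol by volume, because a low percentage could miss the effect. Per mL, use 0, 500 or 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl, and water, reserving space for enzyme and substrate. Deduct glycerol supplied by the enzyme stock. Levels above 55% are untested.
2. Omit other crowders and carrier protein. Sucrose, PEG-200, bovine serum albumin, taurine and glyceraldehyde inhibit the mouse enzyme. Check any reductant or chelator before use.
3. Mix well, equilibrate with air at 25 °C and aerate gently outside sealed oxygen readings, since glycerol slows oxygen transfer.
4. Choose the enzyme dose from v = kcat[E][S]/(KM + [S]), counting only ferrous enzyme because that is the active form. Far below KM, the substrate half-life is 0.693/((kcat/KM)[E]). For 1 µM mouse enzyme, plan on about 20 minutes at 55% and two and a half hours without glycerol.
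5. Add enzyme, start with fresh cysteamine and record initial rates. Include an enzyme-free control for each mixture, because cysteamine also oxidizes by itself. Use the working substrate concentration, as the expected gain shrinks to two- or threefold at saturation.
6. Verify any gain by measuring hypotaurine, because oxygen can be consumed without making product. For mass spectrometry, dilute samples and calibrate at each percentage, since glycerol changes ionization.
7. Adopt the best condition and give recipients its glycerol content, which must match whenever rates or spectra are compared. Do not screen by ferric ADO spectra, which can remain unchanged even when the ferrous enzyme is activated.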